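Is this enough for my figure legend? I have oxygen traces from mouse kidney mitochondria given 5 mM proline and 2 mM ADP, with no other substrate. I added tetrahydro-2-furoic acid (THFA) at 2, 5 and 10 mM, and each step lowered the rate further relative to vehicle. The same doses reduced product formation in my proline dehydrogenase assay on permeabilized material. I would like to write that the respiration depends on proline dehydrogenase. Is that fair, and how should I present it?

Yes, that is fair, and a normal dose-response plot will do.

Kidney experiments like yours can mislead when the inhibitor is S-5-oxo, the newer relative of your compound. At 10 mM it restrains proline oxidation in mouse liver mitochondria, but kidney respiration carries on much as before, so someone using it alone could wrongly dismiss the enzyme. You used THFA, which is effective in both tissues. That concern does not apply, and you have no need to add another inhibitor.

For each preparation, take the steady oxygen consumption rate after each addition. Divide it by the vehicle rate at the matching time and multiply by 100 to get the percentage remaining. Plot this against THFA concentration, showing each independent preparation, and put the enzyme assay in the next panel. Give the proline concentration in the legend, because proline competes with THFA and so affects how much inhibition a dose produces.

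Your legend can then read, "THFA inhibited proline-supported respiration dose-dependently, indicating dependence on proline dehydrogenase."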